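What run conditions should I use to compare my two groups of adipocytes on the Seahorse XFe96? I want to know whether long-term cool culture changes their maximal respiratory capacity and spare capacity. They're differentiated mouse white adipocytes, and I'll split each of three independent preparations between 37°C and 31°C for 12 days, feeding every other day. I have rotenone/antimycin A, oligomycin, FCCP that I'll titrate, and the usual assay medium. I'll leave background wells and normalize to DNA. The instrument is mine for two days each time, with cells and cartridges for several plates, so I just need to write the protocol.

Cells kept at 31°C for 12 days can differ from their controls in two ways: they may have remodeled their mitochondria, and their enzymes run more slowly while they remain cool. Measuring each group only at its culture temperature would mix those effects. With respiration roughly doubling per ten degrees, a six-degree drop could by itself lower rates by about a third, enough to hide or mimic adaptation.

Running everything at the usual 37°C removes that confound, but measures the cool-grown cells just after warming. That is a valid comparison of capacity at 37°C, yet it may not describe their reserve at the temperature where they lived. Spare capacity is particularly sensitive, because basal ATP demand and maximal oxidation need not respond equally to warming. Since a plate has only one temperature, separating these effects takes two runs, which the available time and cartridges allow.

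The other concerns are largely covered. Splitting each preparation between treatments controls for preparation differences, DNA normalization accounts for cell number, and background wells correct for drift. Feeding is matched, and the planned titration addresses inadequate or excessive FCCP, provided it covers each combination of culture and assay temperature.

For each preparation, therefore, assay both culture groups together on one plate at 37°C and on another at 31°C. Use the first day for titration and the second for the comparisons, alternating run order between preparations and allowing the instrument to stabilize at each setting. Equilibrate plates for 45 to 60 minutes without CO₂ at the assay temperature, in the usual medium at pH 7.4. Record three cycles at baseline and after each of oligomycin, FCCP, and rotenone/antimycin A.

Calculate maximal respiration as the peak FCCP rate minus the nonmitochondrial rate, and spare capacity as that peak minus the baseline rate. Compare culture groups within each assay temperature, using the three preparations as paired replicates. A difference at both temperatures supports a lasting change in capacity, while a difference at only one suggests that it depends on assay temperature.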